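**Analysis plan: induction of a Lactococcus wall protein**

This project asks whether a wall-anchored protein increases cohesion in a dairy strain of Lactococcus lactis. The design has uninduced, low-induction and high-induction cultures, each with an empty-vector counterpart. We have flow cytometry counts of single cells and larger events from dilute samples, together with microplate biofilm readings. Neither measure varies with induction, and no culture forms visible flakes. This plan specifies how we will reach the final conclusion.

The cytometer sampled dilute suspensions, in which cells had little opportunity for sustained contact. Biofilm readings depend on attachment to plastic, so they cannot fill that gap. Because the protein might hold cells only once they are pressed together, our primary outcome will be release from an undisturbed pellet.

**Calibration.** Support for this approach is sparse, and typical effect sizes are unknown. We will pilot the spin and schedule until control cells emerge over several readings, then fix the conditions and the smallest difference that would matter.

**Packing.** Late exponential cultures will be brought to OD600 0.5 with growth medium. Starting conditions will be 5 mL per identical 15 mL tube, spun at 3,200 × g for 5 minutes at 4 °C.

**Release.** Nobody will pour off the liquid or resuspend the cells. This is the most important requirement, because the signal lies in the pellet's gradual breakup. Tubes will turn on a roller at 33 rpm at room temperature. At 0, 30, 45, 60, 90 and 120 minutes, we will average the OD600 of three 100 µL samples from the top.

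**Checks.** After the last sample, we will mix each tube completely and compare total OD to detect differences in growth or lysis. Surface display will be verified by staining intact cells.

**Statistics.** Every condition will appear in at least three independent experiments, each contributing one value:

AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2

One-way ANOVA and Tukey's test will compare each induction level with its vector counterpart. Repeated samples from a tube will not count as replicates.

**Interpretation.** Reduced AUC will be reported as resistance to dispersal, separately from the cytometry and biofilm results. It will not establish bond strength, direct binding or natural function, and could partly reflect packing or adhesion to the tube. We will declare no meaningful effect only if display is confirmed and the confidence interval for the difference falls inside our preset margin.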